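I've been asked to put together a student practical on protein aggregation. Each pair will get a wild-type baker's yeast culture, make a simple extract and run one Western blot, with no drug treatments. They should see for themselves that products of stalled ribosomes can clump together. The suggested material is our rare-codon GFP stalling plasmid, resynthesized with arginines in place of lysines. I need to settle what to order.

That plasmid could leave the class with nothing to see. Lysine-free GFP stalled at rare arginine codons gets CAT tails but shows no aggregates in plain extracts. Lysine-free Protein A ZZ on a ribozyme-cleaved mRNA gives an aggregate-like smear, though the evidence is thin and purely electrophoretic.

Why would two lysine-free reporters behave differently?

Nobody knows. Removing lysines lowers GFP levels in non-stalling controls while Protein A looks similar, so GFP aggregates might be too scarce to detect. But stall trigger and HA tag number differ too, and either could be responsible.

So I'll copy everything: three N-terminal HA tags, ZZ with arginines replacing lysines, lysine-free junctions, a hammerhead ribozyme and in-frame GFP, with no intervening stop. I'll rehearse with a five-minute spin at 1,000 g, boiling in SDS and transfer up to the wells. I'll include lysine-containing and early-stop versions in wild-type and rqc2Δ cells, and an ordinary reporter in ltn1Δ as my positive control.

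The construct goes into the practical only if I get a smear near the wells that requires RQC2.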